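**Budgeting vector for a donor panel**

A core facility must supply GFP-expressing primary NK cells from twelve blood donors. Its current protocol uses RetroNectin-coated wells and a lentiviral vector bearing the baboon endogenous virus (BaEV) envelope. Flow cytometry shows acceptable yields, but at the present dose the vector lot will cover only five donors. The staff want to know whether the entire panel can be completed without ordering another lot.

Vector goes further in moderately viscous medium. Compared with plain medium at 0.8 centipoise, a mixture at 3 centipoise typically gives five to eight times the reporter transduction, with no apparent cost to growth or survival. This exceeds what RetroNectin provides, and combining the two offers no advantage. Merely dividing the lot into smaller doses would sacrifice yield.

Begin by establishing the lot's titre on NK cells, as a HEK293T value underestimates it. The envelope is already appropriate. Viscosity does little for VSV-G, whose receptor is sparse on these cells.

Next, calibrate the thickener. Dilute a 3% solution of roughly 56 kDa methylcellulose in basal medium to several concentrations between 0.1% and 0.8%. At 37°C, divide each dilution's capillary viscometer time by that of water and multiply by 0.69 to estimate centipoise. The response is curved, so interpolate using the logarithm of viscosity. Select the concentration corresponding to 3 centipoise, beyond which transduction falls again.

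Assemble the cultures in uncoated 96-well plates. Each well receives 100,000 cells expanded for one week, vector, medium, methylcellulose and 100 U/mL IL-2 in 200 µL altogether. The stock's share of that total equals the selected percentage divided by three. Remember to count the liquid arriving with cells and vector. Incubate for 24 hours, since longer gains nothing, then wash in warmed medium and continue expansion.

Finally, establish the dose. Using matched donor cells, set plain medium and the existing protocol beside a few viscosities bracketing the target, and dilute the vector serially. Score viability, GFP frequency and absolute live GFP-positive yield after about nine days, once pseudotransduction has subsided, and verify cytotoxicity. The panel is feasible if about a third of the old dose suffices. An absent gain calls for checking final viscosity and receptor levels.

This pilot matters because experience covers few donors, and neither large vessels nor superiority over spinoculation has been validated.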